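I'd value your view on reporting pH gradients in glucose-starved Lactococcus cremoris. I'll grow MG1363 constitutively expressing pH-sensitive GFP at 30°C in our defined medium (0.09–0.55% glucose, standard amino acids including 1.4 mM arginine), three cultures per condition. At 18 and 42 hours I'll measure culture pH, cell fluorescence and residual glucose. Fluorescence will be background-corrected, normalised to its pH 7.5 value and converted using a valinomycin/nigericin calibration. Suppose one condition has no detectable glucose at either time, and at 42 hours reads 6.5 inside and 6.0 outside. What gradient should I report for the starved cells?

I'd report a ΔpH of 0.5 units, alkaline inside, at 42 hours. That is 6.5 minus 6.0, corresponding to about a threefold lower proton concentration inside, or roughly 30 mV of proton motive force from the pH component at 30°C.

I did wonder about the arginine, since MG1363 can make ATP and ammonia from it through the deiminase pathway. But 1.4 mM is a small supply, which a grown culture should use up within hours once glucose is gone. Your glucose was already undetectable at 18 hours, so these cells have been without it for at least a day. Any ammonia released is also already reflected in your measured external pH, so there is nothing to correct.

The normalisation to pH 7.5 accounts for differences in GFP amount, and the ionophore calibration converts that ratio to internal pH, with 6.5 being in a useful range for such a sensor. Calculate the difference for each of the three cultures, and give the mean and standard deviation alongside both pH values.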